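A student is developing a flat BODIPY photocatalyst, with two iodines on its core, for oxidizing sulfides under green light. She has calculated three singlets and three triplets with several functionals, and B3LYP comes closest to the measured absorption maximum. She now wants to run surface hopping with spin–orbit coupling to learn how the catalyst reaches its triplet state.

**1. Why can't her six states settle the choice of functional?**

They are probably all ππ*, coupled by only a few cm⁻¹. Their strong partners, coupled by hundreds of cm⁻¹ or more, are excitations from iodine's in-plane lone pairs (nπ*), roughly 2 eV above S1. These have charge-transfer character, so B3LYP can put them over 1 eV too low while fitting the absorption well. Mixing scales as (coupling/gap)², so halving a gap roughly quadruples it.

**2. What should she calculate next?**

She should run ADC(2) for about ten singlets and ten triplets, adding roots until both iodines' nπ* states and the lowest C–I σ* states appear. She then repeats this with each functional, including M06-2X and Tamm–Dancoff BHLYP, keeping the same triple-zeta basis and pseudopotential, and matches states by their orbitals.

**3. How does that determine the simulation?**

She discards functionals that put nπ* or σ* states much too low, ranks the others on ordering and energies, and propagates enough states to include the strong partners. An S1 about 0.4 eV too high is tolerable.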